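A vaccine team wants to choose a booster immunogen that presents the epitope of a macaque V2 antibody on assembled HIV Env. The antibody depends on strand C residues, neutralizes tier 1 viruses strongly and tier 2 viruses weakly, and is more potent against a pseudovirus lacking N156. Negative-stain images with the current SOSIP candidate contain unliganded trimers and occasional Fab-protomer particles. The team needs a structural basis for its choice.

**1. Should the team abandon trimeric boosters because this antibody destroys them?**

No, the images do not establish destruction. The antibody may need occluded-open Env, in which protomers rotate outward but stay assembled, with V1V2 still over V3. This uncovers V2 surfaces that closed trimers conceal. Its profile fits, especially the improvement without N156, a glycan that helps stabilize the apex.

Reconstruct the Fab-protomer particles and superimpose the result on closed and occluded-open models. Clashes with adjacent protomers only in the closed model argue for a more open antigen.

**2. Which candidate should they prepare, and how?**

They should make an N156Q soluble trimer, keeping N160 and stabilization elsewhere. This is the change that can turn undetectable complexes into readily visible ones.

PGT145 affinity followed by size exclusion works for CH505 N156Q carrying a chimeric gp41, E64K and A316W. In BG505, however, N156D nearly eliminates PGT145 binding and increases non-native particles. Whether strain, substitution or stabilization accounts for this is unknown, so test the new mutant's PGT145 binding first. If it is weak and 2G12 binds, consider 2G12 affinity and size exclusion. Either way, confirm intact trimers by EM before Fab is added.

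**3. What would show that the candidate presents the epitope?**

Start by incubating 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C. Dilute, fix in 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain. Compare the map with both models, and check that the Fab-protomer reconstruction fits with the same epitope and approach angle.

Image the matched parent with Fab to isolate the glycan's contribution, and the mutant alone to look for spontaneous opening. Bound structures cannot distinguish captured from induced opening.

The evidence is sparse, low in resolution and confounded by strain. If no complexes appear, try another Env background and repeat the purification checks. Do not extend this choice to canonical apex broadly neutralizing antibodies, which prefer closed trimers and usually need N156.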